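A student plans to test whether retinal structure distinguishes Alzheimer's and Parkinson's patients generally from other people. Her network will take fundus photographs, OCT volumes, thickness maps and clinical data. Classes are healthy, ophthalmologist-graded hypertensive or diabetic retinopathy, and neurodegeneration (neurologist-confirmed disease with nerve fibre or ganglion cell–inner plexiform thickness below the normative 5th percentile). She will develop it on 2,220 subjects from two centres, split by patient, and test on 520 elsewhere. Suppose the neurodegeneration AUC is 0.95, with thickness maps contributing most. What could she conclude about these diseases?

Start with what separates the neurodegeneration group from everyone else. Its members have a neurological diagnosis, but they were also selected for retinal thickness below the 5th percentile, and the network receives that very measurement. Roughly 95% of healthy people exceed the cutoff on each measure, so a simple thickness rule could approach her AUC even if Alzheimer's and Parkinson's had no retinal effect. Picking thin-retina people from any population would do much the same. The dominance of thickness maps is just what this predicts.

The external test cannot cancel the bias, because it uses the same definition. Patients with normal thickness are missing there too, and they are probably the majority, since average thinning in these diseases is modest relative to normal variation. Dropping the maps would not fix it either, as the OCT volumes contain the same information and the patients would still be selected for thinning.

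Age differences could also inflate performance through both thickness and the clinical inputs. That deserves matching, but the selection rule alone is enough to explain the result.

She could conclude that the network recognises patients preselected for thin retinas at a new site, but not that retinal structure distinguishes Alzheimer's or Parkinson's patients generally. For that, she should label by neurological diagnosis alone, recruit regardless of OCT findings, and use age-matched controls with identical eye exclusions. She should then report each disease separately against a baseline of age and thickness. I would expect a substantially lower AUC.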